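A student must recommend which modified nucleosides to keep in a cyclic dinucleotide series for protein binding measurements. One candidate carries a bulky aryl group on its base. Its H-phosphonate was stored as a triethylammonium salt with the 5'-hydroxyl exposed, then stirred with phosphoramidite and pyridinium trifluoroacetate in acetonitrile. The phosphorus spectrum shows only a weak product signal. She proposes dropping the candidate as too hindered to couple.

**1. Does the spectrum justify dropping the candidate?**

It does not yet do so. Such salts can be nearly insoluble in acetonitrile, which can masquerade as low reactivity. She should look for solid in the flask. Neither additional pyridinium trifluoroacetate nor ethylthiotetrazole addresses undissolved starting material.

**2. How can she give it a fair test?**

She should apply acid and pyridine despite the absence of DMT, provided her protecting groups withstand acid. The salt goes into dichloromethane at 12 mL/mmol, followed by 10 equivalents of water and 12 mL/mmol of 6% dichloroacetic acid in dichloromethane. Ten minutes later she adds 18 equivalents of pyridine, evaporates, and performs three anhydrous acetonitrile co-evaporations. She skips washing to retain pyridinium dichloroacetate, the likely activator. She redissolves the residue in dry acetonitrile at 0.4 M and couples for 10 minutes at 0.1 M with 1.3 equivalents of amidite alone.

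**3. What should guide her recommendation?**

Dissolution and a strong triester signal near 140 ppm favor keeping the candidate. The treatment has narrow support, so she must check both. Hindrance becomes worth investigating if a dry, homogeneous mixture still fails.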